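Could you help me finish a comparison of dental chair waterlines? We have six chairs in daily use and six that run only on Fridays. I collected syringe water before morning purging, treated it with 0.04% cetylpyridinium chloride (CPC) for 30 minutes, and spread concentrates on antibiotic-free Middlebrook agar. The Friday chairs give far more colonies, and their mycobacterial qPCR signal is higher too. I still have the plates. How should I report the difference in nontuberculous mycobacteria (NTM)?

Identify the colonies before comparing chairs. Idle lines can hold so many bacteria that CPC survivors dominate the agar. Your fullest plates could be under one-tenth NTM while cleaner lines yield mostly NTM. Stagnation can raise both groups, so matching qPCR cannot tell you what grew.

1. Pick at least 10% of each sample's colonies at random, and more if NTM prove rare.
2. Run MALDI-TOF with bead-beating extraction, a mycobacterial library and a mycobacterial positive control. Record failed subcultures separately, and stain for acid-fastness or sequence anything unidentified.
3. Multiply each sample's presumptive CFU/L by its own ratio of NTM isolates to isolates analyzed.
4. Compare the groups again, reporting both counts and the number analyzed.

Also resample before and after purging, adding disinfectant residual and heterotrophic plate counts. Thousands of heterotrophic CFU/mL are your better warning, though no cutoff is validated. For such lines, plate several volumes and try antibiotic-containing medium alongside, checking its recovery.

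If adjusted counts are low despite high qPCR, report both and flag the culture as compromised, because competitors can hide NTM.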